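Dear student,

When does an empty sample mean that nothing is happening? Toxicologists collect the outflow of kidney chips to look for KIM-1, a protein released by injured cells. Some compounds kill the cells without raising it, possibly by suppressing its release.

Microbiologists culture mouse droppings to follow gut bacteria, and can find none for weeks although the intestine remains colonised. Nobody knows why. The two share a weakness in logic: the thing sought must also announce itself by a separate process.

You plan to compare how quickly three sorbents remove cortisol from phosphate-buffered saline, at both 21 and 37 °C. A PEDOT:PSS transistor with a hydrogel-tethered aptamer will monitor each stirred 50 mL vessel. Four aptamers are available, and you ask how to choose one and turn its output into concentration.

Your sensor relies on a separate announcement as well, and without it the output stays flat despite real activity. Bound cortisol stands for the injury or colonisation. Since it is uncharged, the announcement is probably a change in DNA shape. A single trial could therefore make a useful aptamer look dead, or select one that goes quiet in half your vessels.

The comparison stops short in one respect. Temperature can reverse this signal as well as remove it, all while binding continues. With a borrowed calibration, cortisol removal could look like release, and rezeroing would not help.

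Screen all four from 18 to 37 °C, including both working temperatures, in triplicate with a nonbinding strand. Choose one that responds clearly at both, or use a different aptamer for each. Then fit S = Smax·c/(K + c) to signed output change S against concentration c, allowing negative Smax, separately at 21 and 37 °C.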